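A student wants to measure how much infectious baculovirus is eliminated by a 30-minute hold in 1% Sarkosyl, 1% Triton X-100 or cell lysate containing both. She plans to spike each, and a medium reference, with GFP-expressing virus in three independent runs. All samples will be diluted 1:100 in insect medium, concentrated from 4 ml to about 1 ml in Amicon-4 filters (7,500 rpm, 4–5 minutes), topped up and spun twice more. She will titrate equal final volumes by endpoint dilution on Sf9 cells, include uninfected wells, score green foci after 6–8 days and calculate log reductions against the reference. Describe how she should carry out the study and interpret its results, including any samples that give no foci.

During the hold, detergent disrupts the viral envelope. Dilution then lowers each detergent to 0.01%, far below Sarkosyl's micelle threshold and slightly below Triton's, largely ending the exposure. Three fourfold concentrations could remove up to roughly 64-fold more. Triton may clear less completely, but toxicity should be confined, at worst, to the least diluted wells. Processed virus-free samples, tested with and without a small fresh spike, will show whether those wells can report infection.

Surviving virus is retained by the filter, although some may stick to it. The identically processed reference largely cancels this loss, and any mismatch should be small beside a reduction of several logs. Finally, only infectious virus produces spreading green foci, since carried-over GFP cannot multiply.

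She can proceed as planned, using a high-titer spike, diluting promptly at 30 minutes and rinsing the membranes consistently. Each run's reduction is the log reference titer minus the log treated titer. All three treatments will probably leave few or no foci. Blank samples should be reported as below detection, using a 95% upper limit of about three infectious units per total volume validly tested. For example, a reference of 100,000 units/ml and no foci in 0.3 ml of processed sample support a reduction of at least 4 logs. Such results neither prove complete elimination nor rank the treatments.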